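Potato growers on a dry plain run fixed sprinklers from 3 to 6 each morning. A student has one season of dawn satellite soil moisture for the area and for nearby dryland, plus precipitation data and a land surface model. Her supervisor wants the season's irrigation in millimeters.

**1. The usual approach fits a constant watering rate. What is wrong with it?**

Continuous input can leave simulated soil persistently drier than equal pulses, probably through greater evaporation. The fit compensates with water. Since 0.01 cm³/cm³ can change the estimate by 20% or more, her total could be about 50% high.

**2. What should she do instead?**

She should check dryland offsets without rescaling to an unirrigated climatology, then simulate about 100 amounts per 24-day window, all delivered from 3 to 6 a.m. Their range should not stretch disproportionately upward. Each receives the weight exp(−Σ(observed − simulated)²/(2σ²)), with σ denoting the observation error standard deviation. After normalizing, she subtracts precipitation from the weighted mean input and resamples states for the following window.

**3. Would excellent correlation with weekly pumping confirm her total?**

No, because uniformly inflated estimates correlate equally well. Evidence for the timing effect varies between groups, so she should generate readings from a known morning total, retrieve it with morning and continuous schedules, and measure each seasonal bias.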